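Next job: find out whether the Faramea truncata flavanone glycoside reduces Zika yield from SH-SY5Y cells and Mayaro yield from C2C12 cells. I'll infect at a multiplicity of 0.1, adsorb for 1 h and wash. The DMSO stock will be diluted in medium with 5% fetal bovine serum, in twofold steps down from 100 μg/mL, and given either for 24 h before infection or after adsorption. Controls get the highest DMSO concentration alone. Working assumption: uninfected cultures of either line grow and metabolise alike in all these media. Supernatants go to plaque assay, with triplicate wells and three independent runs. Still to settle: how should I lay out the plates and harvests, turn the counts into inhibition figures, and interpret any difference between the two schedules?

Your final count represents virus that was made, released and still infectious at harvest, so it helps to follow it along. Residual inoculum could set a floor under the titres, but washing and several logs of growth should make that negligible, and a sample just after washing will show it. Progeny then either stays with the cells or enters the medium, where it gradually decays. Harvesting late could let treated cultures catch up with exhausted controls, so sample while titres are rising, roughly 24 h for Mayaro and 48 h for Zika, with one earlier and one later point.

The compound also travels with the supernatant into the plaque assay. At a thousandfold dilution, however, your top dose becomes 0.1 μg/mL and is removed with the inoculum, so carryover matters only for nearly undiluted samples. With growth and metabolism alike across your media, cell loss does not explain a reduction either.

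Use separate plates for each virus, with both schedules, their own DMSO controls, untreated infected wells and mock wells. Six to eight doses should do. Wash off the pretreatment before infection, leave the post-treatment on until harvest, and match all medium changes. Use separate wells for each harvest, clarify the supernatants and freeze them once at −80°C.

Calculate PFU/mL as plaques divided by the product of dilution and plated volume. Average log titres within each run, then report log reduction against the matching DMSO control and percentage inhibition as 100 × (1 − treated/control), using geometric means. Fit an EC50 per run if the curve crosses 50%. Stronger inhibition after adsorption suggests an effect on replication, release or subsequent spread, including later rounds of entry at this multiplicity. Stronger pretreatment suggests a lasting cellular change or retained compound. Neither pattern alone identifies the target, but the design will answer your yield question.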